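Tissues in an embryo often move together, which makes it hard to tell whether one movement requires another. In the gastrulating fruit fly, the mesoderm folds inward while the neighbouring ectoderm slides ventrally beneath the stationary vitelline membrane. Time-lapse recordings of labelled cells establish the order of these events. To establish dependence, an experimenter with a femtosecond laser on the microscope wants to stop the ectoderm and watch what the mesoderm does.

Place the laser focus at the interface between the epithelium and the vitelline membrane. Cauterization there presumably fuses the two, and the anchor lasts through invagination. The apical cytoplasm is a tempting target, but an anchor made only 2–5 μm below the tissue surface resists at first and then detaches. Any later invagination could wrongly suggest that ectoderm movement is dispensable.

Use a 1,030 nm, 50 MHz beam that fills the back aperture of a 1.1 NA water objective, with about 200 mW at that aperture and 40 ms exposures. Lay one ventrolateral row on each side, parallel to the anterior–posterior axis, and refocus as the surface curves. Intact rows should permit apical constriction but prevent internalization.

Follow both rows with kymographs for the whole invagination period, since even untreated ectoderm barely moves at first. Renewed ventral movement marks release, after which that row no longer counts as fixed.

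This depth rule comes from practical experience, without measured failure rates. Confirm attachment in each embryo, and recalibrate for other optics, stages or species.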